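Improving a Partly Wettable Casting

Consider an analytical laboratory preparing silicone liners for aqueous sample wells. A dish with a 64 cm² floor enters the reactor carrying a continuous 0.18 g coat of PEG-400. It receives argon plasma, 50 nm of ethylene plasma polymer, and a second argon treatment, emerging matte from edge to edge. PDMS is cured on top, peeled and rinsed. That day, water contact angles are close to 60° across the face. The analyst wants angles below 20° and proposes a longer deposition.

Lengthen the deposition as proposed, aiming for about 200 nm of plasma polymer. At a steady deposition rate this takes about four times as long, which can be verified on a reference chip. Keep both argon treatments and the PEG loading unchanged.

Adjusting the plasma is the wrong first move when the liquid is more than roughly 50 μm deep. The skin then fails to close or to survive casting, probably because its troughs hang clear of the floor, and the product reads near 115°. Here, however, the stated mass corresponds to 10,000 × 0.18/(1.123 × 64), or 25 μm, in the middle of the working range of 20–30 μm. The fully matte surface agrees with this, so further draining is unnecessary.

Moderate, even wetting is what a thin coating should give, while one near 200 nm can be expected to absorb droplets. Because this thickness guidance comes from limited evidence and reactors differ, the analyst should measure several positions on the first new liner before preparing the rest.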